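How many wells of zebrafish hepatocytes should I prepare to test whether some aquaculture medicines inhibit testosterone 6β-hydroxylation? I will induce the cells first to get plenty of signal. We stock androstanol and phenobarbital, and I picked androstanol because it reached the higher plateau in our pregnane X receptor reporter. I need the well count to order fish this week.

Settle the inducer first, because your count depends on its signal. Reporters roughly predict effective concentrations but can misorder hepatocyte maxima, perhaps because hepatocytes metabolize steroids. Although fish lack the constitutive androstane receptor, expect millimolar phenobarbital to give roughly double androstanol's activity. Evidence is limited, so pilot both for 48 hours, taking phenobarbital to 3 mM and androstanol well past 20 μM while checking viability. Wash out the inducers, measure activity, and calculate your well count from the better treatment's mean and variance and the smallest inhibition you need to detect.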